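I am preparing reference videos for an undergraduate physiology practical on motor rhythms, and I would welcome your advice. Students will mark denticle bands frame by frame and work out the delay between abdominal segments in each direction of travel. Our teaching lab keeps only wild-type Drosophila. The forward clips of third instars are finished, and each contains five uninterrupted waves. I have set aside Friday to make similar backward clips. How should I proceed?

Undisturbed larvae rarely string together more than two backward waves, whereas a lasting squeeze on the thorax draws out series of 3–10. Waiting could therefore waste your Friday. Split dental floss down to one filament, tie it around the thorax just tightly enough to dent the body, and record without removing it. Choose straight five-wave sequences and caption them as constriction-induced. Their abdominal phase pattern resembles the isolated nervous system's, although their pace may differ from spontaneous reversals. How reliably each larva responds is uncertain, so rehearse on several beforehand.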